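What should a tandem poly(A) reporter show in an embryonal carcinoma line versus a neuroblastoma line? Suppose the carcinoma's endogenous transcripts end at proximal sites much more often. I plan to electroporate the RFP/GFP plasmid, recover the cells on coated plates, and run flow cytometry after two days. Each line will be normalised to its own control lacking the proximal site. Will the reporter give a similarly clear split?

**Best answer:** The usual objection is that two lines may translate RFP and GFP differently, but your control already corrects for that.

What remains is the assumption that a process looks the same on visiting DNA as it does in the genome. Where a test system leaves out the native context, differences between cell types may not carry over at full size, even though the system otherwise behaves sensibly. Your electroporated plasmid will be read while still largely unintegrated. The carcinoma may come out only slightly more proximal, tempting you to decide that the lines barely differ in processing, or that the endogenous pattern must come from RNA stability.

So don't count on a clear split. Transient reporters can obscure real differences in poly(A)-site choice, even when they respond correctly to site strength and cleavage inhibitors. Putting the same reporter into the genome can recover them. That is an empirical finding from very few lines, with no established mechanism, so nobody can predict the size for your pair.

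Use a doxycycline-inducible version between piggyBac repeats, and co-deliver transposase. Make three polyclonal pools for each construct and line to average over insertion sites. Allow about two weeks of selection, then induce everything together and read around 48 hours later. Keep your normalisation, and look for a higher log2(RFP/GFP) in the carcinoma pools.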